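A yield measured on one kind of sample carries that sample's properties into every forecast made from it.

When avian reovirus is prepared for sequencing, a culture-adapted control gives plenty of viral reads, possibly because its titer is higher. Field isolates cleaned up in the same way give mostly host reads. A run budgeted from the control therefore comes up short, because the forecast makes the isolates resemble it.

**Exercise.**

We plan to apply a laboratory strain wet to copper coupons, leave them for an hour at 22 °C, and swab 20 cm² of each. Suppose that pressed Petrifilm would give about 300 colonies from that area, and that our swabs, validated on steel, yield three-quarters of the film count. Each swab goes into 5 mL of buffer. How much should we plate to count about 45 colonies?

**Solution.** The arithmetic suggests 1 mL, but it borrows a yield from a different material, and borrowed yields predict the behaviour of their source. Steel corresponds to the well-behaved control, and copper to the field isolates. Steel leaves cells largely unharmed, so the forecast will be too high, and we risk a set of empty plates.

On copper, contact film typically gives 100–1,000 times more colonies than swabs, although the two nearly agree on steel. Injured cells probably recover on gel but die during rubbing and elution. Expect roughly zero to three colonies from the entire swab.

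Plate all 5 mL, and sample a larger area. Before fixing the design, pilot both methods on separate, equal areas of copper and steel. Record blanks as below detection.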